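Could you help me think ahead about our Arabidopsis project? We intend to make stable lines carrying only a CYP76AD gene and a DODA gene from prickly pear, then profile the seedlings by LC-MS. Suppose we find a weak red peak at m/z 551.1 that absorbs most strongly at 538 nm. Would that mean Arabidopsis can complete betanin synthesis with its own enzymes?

It would mean that the seedlings make a betacyanin, but those values fit gomphrenin I just as well as betanin. The former carries its glucose at position 6, and the latter at position 5.

In Nicotiana benthamiana leaves transiently expressing beet CYP76AD1 and DODA1 alone, the scant betacyanin is mainly gomphrenin I. Your host, genes and stable expression all differ, so treat that outcome as a possibility to test.

First, obtain standards of both isomers. Then check that they separate on an RP18 column, using 2–22% acetonitrile in 0.1% formic acid over 20 minutes at 0.6 ml/min. Run your seedling extracts beside them, and assign the peak by retention time, with mass and absorbance in support.

If you can, also make comparison lines with the 5-O-glucosyltransferase Db5GT, which gives mainly betanin when combined with the beet genes in N. benthamiana leaves or tomato fruit.

Credit Arabidopsis with completing betanin synthesis only if your two-gene peak elutes with betanin and apart from gomphrenin I.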